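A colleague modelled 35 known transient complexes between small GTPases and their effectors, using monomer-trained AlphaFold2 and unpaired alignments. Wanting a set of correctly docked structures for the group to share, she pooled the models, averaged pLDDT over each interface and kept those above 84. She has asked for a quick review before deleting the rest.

She should rescore before deleting anything. Interface pLDDT finds highly accurate poses, but barely improves on pTM once moderately accurate ones count too. Interface energy usually distinguishes these from wrong poses better. She should apply FastRelax to all models, holding backbone and side chains with unramped coordinate constraints, so that clashes do not dominate. Models whose REF15 cross-interface energy in InterfaceAnalyzer is roughly −16 Rosetta units or lower deserve keeping despite middling confidence. Experience elsewhere is mixed, so she should test both scores and their cutoffs on solved GTPase complexes.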